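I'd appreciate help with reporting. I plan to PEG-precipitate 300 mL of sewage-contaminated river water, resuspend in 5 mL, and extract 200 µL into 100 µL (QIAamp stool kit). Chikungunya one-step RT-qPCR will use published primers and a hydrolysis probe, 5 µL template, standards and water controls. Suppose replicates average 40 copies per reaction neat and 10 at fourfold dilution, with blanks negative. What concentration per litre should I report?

Let's follow the volumes backwards. Forty copies in 5 µL gives 800 in the 100 µL eluate. That came from 200 µL of a 5 mL concentrate, so we multiply by 25 to get 20,000 copies from 300 mL. Each reaction therefore represents 0.6 mL of river water, and we have about 67,000 copies per litre.

Sewage brings inhibitors, so could the neat reading be suppressed? Diluting fourfold should relieve that and give more than a quarter of the signal. Instead, 10 times four returns exactly 40. Counting noise at 10 copies is roughly 30% per well, so we could miss slight inhibition, but a severalfold effect is unlikely. These copy numbers are also far from saturating the reaction, and the negative blanks argue against contamination.

The dilution tells us nothing about losses before the PCR. PEG recovers only part of the virus, and the stool kit is designed for DNA, although RNA co-purifies. Some versions of its protocol also carry only part of the cleared lysate forward. If 200 µL were taken from about 1.2 mL, for example, that alone would be a sixfold factor. Overall recovery of 10% would put the true concentration ten times higher, and losses of that order are plausible. This limits what we call the number, but gives us no grounds for guessing a correction.

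We should report about 6.7 × 10^4 chikungunya genome copies per litre (4.8 log10), uncorrected for recovery, with no appreciable inhibition seen on fourfold dilution. We should state the volumes and whether the standards were RNA or DNA, and adjust for any known fraction of lysate discarded. The river's actual RNA concentration is probably higher, and estimating it would need an enveloped RNA virus spiked in before precipitation.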